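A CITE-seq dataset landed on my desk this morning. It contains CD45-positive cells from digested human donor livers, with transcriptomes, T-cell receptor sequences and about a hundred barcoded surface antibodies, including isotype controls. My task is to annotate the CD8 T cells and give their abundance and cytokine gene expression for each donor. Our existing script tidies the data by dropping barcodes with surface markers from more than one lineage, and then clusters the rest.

That tidying rule would act as a CD14 dump. A barcode with CD3, CD8 and CD14 protein may be one real liver T cell that has taken up CD14 from a myeloid cell. Such cells are unusually active cytokine makers, so deleting them could shrink both my estimates, differently for each donor.

I will exempt CD14 from the rule, along with HLA-DR, CD36, TLR2 and TLR4, which the same cells carry. Next I will identify doublets from their RNA, looking for a broad myeloid programme alongside T cell genes and inflated library sizes. I will define CD8 T cells by CD3, CD8 and receptor sequences, and only afterwards score CD14 protein against isotype and ambient background. Missing CD14 transcripts will not disqualify a cell, since acquired protein needs none.

Each donor gets results for the total and both subsets. The CD14-positive share shows what excluding that marker would cost.

I should not presume that share is large, as other groups' experience is mixed. I will calculate it here and request imaging cytometry on any spare cells.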